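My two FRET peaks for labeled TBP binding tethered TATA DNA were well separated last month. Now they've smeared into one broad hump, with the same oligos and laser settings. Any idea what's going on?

My first suspect is the TBP stock, which readily loses activity and aggregates with storage or thawing. Sticky protein adds uneven acceptor background that smears the peaks. Try a fresh aliquot, spun hard for ten minutes.

Image the DNA alone first. If that peak is already broad or dim, remake the oxygen scavenger and Trolox, check the pH, and redo focus and channel registration with beads, since alignment drifts even at unchanged settings. If it broadens only with TBP, put the protein on a DNA-free surface. Heavy sticking with a fresh aliquot means you need new PEG slides.

Also compare a few traces with last month's. Clean donor steps mean a background or mapping problem that reanalysis may rescue, while rapid flicker suggests faster exchange, so check salt and temperature.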